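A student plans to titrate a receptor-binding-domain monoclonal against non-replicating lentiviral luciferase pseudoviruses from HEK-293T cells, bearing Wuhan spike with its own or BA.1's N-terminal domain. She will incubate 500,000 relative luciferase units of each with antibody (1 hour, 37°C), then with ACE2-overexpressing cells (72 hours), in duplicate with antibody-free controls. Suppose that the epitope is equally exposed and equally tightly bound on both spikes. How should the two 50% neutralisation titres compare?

Let's follow the spike from the producer cell to the luminometer. Some stays in the cell, some reaches particles, and some is cleaved and sheds S1. A different N-terminal domain could alter those shares, so we might have different spike densities or cleavage on the two stocks. Matching them at 500,000 units matches their infectious output, but the less efficient stock will bring more particles into the well.

Next we add antibody, which can bind infectious particles, dud particles or shed S1, or stay free. Could the extra material soak it up? It would have to remove about half the antibody in one stock, and little in the other, to shift the titre twofold. A midpoint of roughly 100 ng/mL is about 0.7 nM antibody, whereas spike in diluted stocks is plausibly picomolar to tens of picomolar. We would worry mainly with an exceptionally potent antibody and a stock so weak that it was used nearly neat. Otherwise, equal exposure and affinity give us the same fraction of spikes occupied at each dose.

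Now the particles meet the cells. One with more functional spikes may need a greater fraction blocked, so density and cleavage could matter even at equal occupancy. But we would need a substantial difference in spare entry capacity to move the midpoint severalfold. Both spikes retain the same receptor-binding domain, furin site and fusion machinery, and meet the same ACE2-rich cells, so a modest shift is more likely. After entry, both deliver the same reporter, and dividing by each virus's antibody-free control cancels baseline differences in entry and expression.

We should therefore expect essentially the same 50% titre for both, within the roughly twofold variation usual for this assay. Only a larger, reproducible gap would give us reason to examine spike incorporation and cleavage.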